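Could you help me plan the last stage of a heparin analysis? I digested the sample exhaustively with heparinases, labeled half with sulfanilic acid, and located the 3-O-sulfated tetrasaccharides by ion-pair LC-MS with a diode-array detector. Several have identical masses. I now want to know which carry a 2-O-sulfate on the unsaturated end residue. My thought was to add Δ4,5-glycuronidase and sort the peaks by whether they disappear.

Build the experiment around Δ4,5 2-O-sulfatase instead. Although a 2-O-sulfate does block glycuronidase, many 3-O-sulfated tetrasaccharides resist without one, probably in part because the enzyme prefers a 6-O-sulfated glucosamine next door. Your sorting would put too many peaks in the sulfated group, even if a control digested perfectly.

First, save the unlabeled half. Dilute 100 µL of labeled digest three- to fivefold with 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of sulfatase, with no other enzyme, and leave it for 24 hours at room temperature. Run an untreated portion alongside and, if possible, a known 2-O-sulfated tetrasaccharide.

Next, overlay the LC-MS runs, following the label at 265 nm. A sulfated peak should diminish while a product 79.96 Da lighter increases. After you correct for ion-pairing adducts, m/z should fall by 79.96 divided by the charge. Insist on a different retention time, because sulfate can also fall off in the source. Unaffected peaks probably have a free 2-OH.

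Products often land on peaks already present, so match losses with gains. For your isomers, this works best across fractions containing them in different proportions. Incomplete conversion may mean that two coelute.

Then take spectra of the unlabeled compounds. A terminal 2-O-sulfate brings the maximum near 232 nm down by about 2 nm, so you need known compounds of both types run identically to see it reliably.

Finally, accept assignments where sulfatase and spectrum agree, and leave the others tentative. Glycuronidase cleavage in a separate tube supports a free 2-OH and hints at neighboring 6-O-sulfation. Do not demand cleavage after desulfation, since that product may resist too.

This plan settles only the terminal 2-position of unsaturated chains. The evidence is limited to Flavobacterium enzymes, and an effect of the label has not been excluded, so verify important new structures with standards or NMR.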